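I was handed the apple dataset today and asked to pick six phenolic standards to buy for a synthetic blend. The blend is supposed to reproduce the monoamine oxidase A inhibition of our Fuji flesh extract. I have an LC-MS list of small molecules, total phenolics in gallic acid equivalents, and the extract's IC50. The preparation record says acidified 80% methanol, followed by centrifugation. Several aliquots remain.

I could order the six most abundant compounds, but that assumes phenolics explain the target activity. This preparation can leave apple thaumatin-like protein in solution, and that fraction inhibits monoamine oxidase A. My small-molecule list would miss it, so I could spend months chasing an ingredient that isn't there.

I'll start with reducing 15% SDS-PAGE on extract from 20–35 mg of flesh, with a sample buffer control. A Coomassie band near 33 kDa would fit, although identification needs protein mass spectrometry. With evidence from just one cultivar, I have to look for myself.

If it's there, I'll fractionate on Superdex 75, keeping the protein near 0.6 column volumes and collecting phenolics past 1.3. The last pool needs 1 mL of 1 M NaOH and quick neutralisation. Then I'll repeat the gel and phenolic assay, and test every fraction and the crude extract against matched blanks.

I can't simply discount the crude IC50, since the effects may not add. The protein-free pools will set my target, and their composition will decide the order.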